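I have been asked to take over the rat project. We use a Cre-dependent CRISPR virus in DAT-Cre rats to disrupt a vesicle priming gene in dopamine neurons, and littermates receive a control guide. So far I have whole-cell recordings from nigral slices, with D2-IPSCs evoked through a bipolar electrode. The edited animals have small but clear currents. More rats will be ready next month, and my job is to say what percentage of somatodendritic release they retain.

Before dividing amplitudes, I need to consider what that electrode excites. It also fires norepinephrine axons, which escape our editing and activate the same D2 receptors. In mice, their share is minor in controls but can approach half of a mutant's current, inflating apparent survival. I cannot assume that size in rats, so I will measure it in both groups.

With AMPA, NMDA, GABA-A and GABA-B receptors blocked, I will record one cell per slice and stimulate every minute. Three stable peaks give my baseline average, B. Then I will silence those axons with the α2 agonist UK14,304 (1 µM, about eight minutes) and average three plateau peaks for U. Switching to 1 µM idazoxan for another eight minutes should restore the current, unless it simply ran down.

My estimate will be 100 × mean U(edited) / mean U(control), averaging within rats first and bootstrapping rats, with the baseline ratio alongside. I expect B − U to be similar between groups. I will call the result UK14,304-resistant D2 transmission, since current need not track release linearly.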